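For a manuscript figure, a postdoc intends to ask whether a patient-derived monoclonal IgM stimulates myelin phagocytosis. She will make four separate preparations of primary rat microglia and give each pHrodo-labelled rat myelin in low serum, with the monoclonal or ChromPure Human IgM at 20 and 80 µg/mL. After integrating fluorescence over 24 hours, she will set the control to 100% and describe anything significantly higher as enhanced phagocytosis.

The matched doses and separate preparations are sound, but the 100% mark is in the wrong place. In this system, ChromPure Human IgM gives less signal than cells receiving no antibody. Normalising to it would enlarge a real effect and could create an apparent one. More replicates would only make that misleading value more precise.

She should add a buffer-matched vehicle condition, with cells and myelin, to each plate and set that to 100%. The control IgM should appear as its own bar, where it serves to test specificity.

For each preparation and dose, she should subtract background and divide the monoclonal by vehicle, the monoclonal by control, and the control by vehicle. The four log values for each ratio give a mean and confidence interval, which she can back-transform for the figure.

A specific enhancement requires both of the monoclonal's intervals to exceed 1. If it beats the control IgM alone, the manuscript should state that increased phagocytosis was not demonstrated.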